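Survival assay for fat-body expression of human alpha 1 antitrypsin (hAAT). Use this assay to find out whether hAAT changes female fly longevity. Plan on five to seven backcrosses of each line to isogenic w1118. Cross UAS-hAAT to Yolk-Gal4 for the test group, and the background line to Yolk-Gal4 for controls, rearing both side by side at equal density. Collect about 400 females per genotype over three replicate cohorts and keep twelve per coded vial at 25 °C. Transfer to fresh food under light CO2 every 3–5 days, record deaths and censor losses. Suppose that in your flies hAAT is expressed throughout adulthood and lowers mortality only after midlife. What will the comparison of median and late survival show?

I picture a female in one of these vials. She develops at the same density as her controls, and Yolk-Gal4 switches on in her fat body only in adulthood, so hAAT has not shaped her growth. She then feeds and lays eggs alongside eleven others. Every few days she is briefly anaesthetised, wakes within minutes and finds fresh food.

I wonder first about that CO2, since she will meet it roughly fifteen times and recover more slowly as she ages. To hide a late benefit, it would have to kill a substantial share of old flies regardless of their underlying health. Light, brief exposure is unlikely to do that, and both genotypes receive it equally.

Then I think about her wait between transfers. If she has mated, larvae will soften the food by day five, and she could get stuck. But twelve females make a lightly loaded vial, and egg laying has dropped steeply by the ages that matter here. I would expect a few accidental losses, which censoring handles. Yolk-driven expression fading with age might otherwise concern me, but it is given that hAAT persists, so she is still in the state of interest when her death is recorded.

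I therefore expect the survival curves to overlap early and then separate, with the hAAT females surviving better. The clearest difference should be in late survival, such as the age at 90% mortality, for which about 40 flies per genotype remain before censoring. Because most flies die well after the midpoint of a typical life, the median should also rise, though more modestly. It would stay unchanged only if the benefit began after half had already died. With about 400 females per genotype, the assay should reveal an appreciable effect of this kind as a longer right-hand tail and lower late-life mortality.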